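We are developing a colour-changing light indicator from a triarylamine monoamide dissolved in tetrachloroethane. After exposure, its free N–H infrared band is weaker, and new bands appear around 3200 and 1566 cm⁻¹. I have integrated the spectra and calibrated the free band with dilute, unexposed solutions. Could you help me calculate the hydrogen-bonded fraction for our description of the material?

Calculate one minus the ratio of the measured free N–H area to that expected for fully dissociated neutral molecules, and report it as an upper bound. Your new bands suggest oxidised species and do not demonstrate assembly. A few percent of radical cations can change several times as many molecules' spectra, apparently through mixed-valence association, so subtracting their share fails. Evidence covers only two homologues, so check your bands against EPR kinetics. Claim assembly only if 3290 and 1655 cm⁻¹ grow beyond a matched dark control and prompt scattering agrees.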